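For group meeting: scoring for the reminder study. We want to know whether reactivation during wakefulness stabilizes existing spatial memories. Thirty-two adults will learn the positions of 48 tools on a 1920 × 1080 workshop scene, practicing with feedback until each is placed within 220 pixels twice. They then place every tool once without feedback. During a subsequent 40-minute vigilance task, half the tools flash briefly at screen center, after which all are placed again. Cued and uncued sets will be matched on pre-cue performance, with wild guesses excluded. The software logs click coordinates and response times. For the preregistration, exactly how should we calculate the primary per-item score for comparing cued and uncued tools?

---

The customary score is the change in distance from the true location, with a smaller increase for cued tools read as stabilization. That measures retained accuracy, but it could stay flat while the memory changes considerably. A tool placed 150 pixels left of its target and later 150 pixels right scores zero change, exactly like a tool placed twice on the same spot.

This matters here because the 220 pixel criterion lets people finish training with substantially offset memories. Neither the baseline test nor the central flash supplies the correct position, so a reminder can only reactivate the location the person already believes. Successful stabilization could preserve that location, error included, while uncued placements wander both toward and away from the target. Change in error would capture only part of that difference. The distance between the two placements addresses it directly.

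Motor noise adds to that distance, but should do so equally in both conditions. Matching makes baseline differences a small concern, and excluding guesses removes items with no meaningful starting position. The central flash might pull cued placements toward the middle, but that would generally add displacement, making a false stabilization result unlikely. Response times say little about spatial stability.

The primary score should therefore be the Euclidean distance between each tool's pre-cue and post-cue placements, calculated as sqrt((x_post − x_pre)² + (y_post − y_pre)²) in pixels. Average it within condition for each participant and compare the 32 pairs, with smaller cued values indicating stabilization. Define wild guesses using a fixed cutoff on pre-cue error alone, and keep change in target error as a secondary accuracy measure. Whether reminders will help is uncertain, but this score is very likely the better match to the stated hypothesis.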